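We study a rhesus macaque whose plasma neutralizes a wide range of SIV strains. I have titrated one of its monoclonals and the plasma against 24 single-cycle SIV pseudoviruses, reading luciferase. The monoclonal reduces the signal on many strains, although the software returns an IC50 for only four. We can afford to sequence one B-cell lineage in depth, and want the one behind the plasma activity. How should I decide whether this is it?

Don't discard the lineage on those four IC50s. An antibody can recognize the plasma's main target yet block only a third of each virus population, which your software would label resistance.

Look at where the curves flatten. Fit y = T/[1 + (m/c)^h] against concentration c, letting plateau T, midpoint m and slope h vary. Keep IC50 if responding curves approach completion. If several plateau around 50% or lower, rescore the entire panel at 20% absolute inhibition: IC20 = m × [20/(T − 20)]^(1/h). Count a strain when T exceeds 20 and repeatable, dose-dependent inhibition reaches 20% within your dose range.

Support for this cutoff is thin and comes from HIV-1, so validate it on your panel at matching doses. An irrelevant rhesus antibody should never reach it, and weak neutralizers should not turn broad. Raise it above their scatter if necessary, but never adjust it to improve agreement.

Pursue the lineage if its sensitive strains overlap the plasma's and IC20 shows a strong negative Spearman correlation with ID50, with resistant strains tied as weakest. Confirm that available antibody-resistant epitope mutants also lose plasma sensitivity. Report maxima and IC20, IC50 and IC80 breadth. Sequencing may uncover stronger relatives, which matters because a clone plateauing below half cannot itself generate an ID50.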